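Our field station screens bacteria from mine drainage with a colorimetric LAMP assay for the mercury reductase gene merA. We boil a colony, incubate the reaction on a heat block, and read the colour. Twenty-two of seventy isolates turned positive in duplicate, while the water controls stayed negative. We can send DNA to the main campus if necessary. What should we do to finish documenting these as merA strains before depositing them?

Most people would restreak, retest and sequence a PCR product. All three can pass without carriage, because LAMP, like endpoint PCR, detects minute amounts of genuine template, and traces can linger through five colony passages.

Instead, have the campus quantify merA and a single-copy chromosomal gene by qPCR with copy-number standards, then divide the first by the second. Accept isolates with approximately one copy per genome or more. Label those a thousandfold or more below that as trace signals. This rule is provisional, so sequence genomes from both groups and any intermediates before depositing.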